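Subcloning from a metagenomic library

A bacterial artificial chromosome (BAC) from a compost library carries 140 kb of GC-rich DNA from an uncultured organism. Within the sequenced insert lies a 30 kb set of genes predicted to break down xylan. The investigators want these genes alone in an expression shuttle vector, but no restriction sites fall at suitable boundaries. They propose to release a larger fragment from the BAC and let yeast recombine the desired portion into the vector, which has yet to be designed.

Whether the donor is a BAC or a genome, the receiving vector must recombine efficiently and must not survive empty. The familiar designs each meet one need. Long arms alone allow end-joined vector to form colonies. Hooks of 50 bp between the ADH1 promoter and URA3 allow counter-selection, but may recombine poorly, and a ceiling of roughly 130 bp at that position prevents much extension.

To meet both needs, copy about 1 kb from each boundary of the xylan genes by PCR. Join the products to the backbone in their native order and orientation, with the full pADH1-URA3 cassette between them. The backbone should contain no other URA3. Linearize at a PmeI site in a short linker between promoter and coding sequence, having confirmed that PmeI cuts nowhere else.

After co-transformation, apply backbone selection together with 5-fluoroorotic acid (5-FOA) at 1 mg/ml. End joining rebuilds a working cassette and is fatal, while successful subcloning deletes it.

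Yields with BAC donors are uncertain, so screen by PCR across the insert. If empty plasmids predominate, test whether the uncut vector makes yeast sensitive to 5-FOA.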